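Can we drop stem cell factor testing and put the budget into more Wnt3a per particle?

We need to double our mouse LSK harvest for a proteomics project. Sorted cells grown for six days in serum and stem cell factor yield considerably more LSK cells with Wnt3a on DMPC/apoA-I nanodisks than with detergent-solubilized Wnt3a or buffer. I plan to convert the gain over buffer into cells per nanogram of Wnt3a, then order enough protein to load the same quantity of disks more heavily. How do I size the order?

Hold the order until you know how much of the gain belongs to Wnt3a. In this kind of culture, disks without any cargo can increase total cells and absolute LSK numbers. Your calculation assigns their contribution to the protein, so it probably overvalues each nanogram. Beating detergent-solubilized Wnt3a does not settle the matter, because those wells also lack disks.

Nor should you assume the carrier works against you. HDL suppresses progenitors mainly in mutant or fat-fed mice and LDL-driven cultures, where it may simply reverse a cholesterol stimulus.

1. Split each fresh sort among buffer, empty disks and disks at several Wnt3a loadings. The empty arm is the essential addition.
2. Keep lipid composition, total lipid, apoA-I and feeding identical across disk arms, remembering that loaded preparations may include empty particles. Match leftover detergent in the controls.
3. Run an empty-disk dose series for the full six days. Some of the yield you want might come from the carrier.
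4. Record viable totals and multiply by the LSK fraction of viable cells. Budget from these numbers, since percentages can hide growth.
5. Within each experiment, compute empty/buffer and loaded/empty, then make paired comparisons across experiments. Your yield is buffer yield × carrier ratio × cargo ratio. Extra Wnt3a buys only changes in the last term, so size the order from its measured dose response. If it plateaus, seed more wells.
6. Keep any β-catenin assay separate from this decision, as the carrier can promote growth while that readout stays flat.
7. If you check delivery with a label, sample early and report signal per cell in each gate, because division dilutes it.

The carrier effect has support from only one laboratory and no known mechanism. Repeat the controls if you later change cytokines or serum, since the direction could change. Describe your harvest as LSK cells unless transplantation establishes stem cell function.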